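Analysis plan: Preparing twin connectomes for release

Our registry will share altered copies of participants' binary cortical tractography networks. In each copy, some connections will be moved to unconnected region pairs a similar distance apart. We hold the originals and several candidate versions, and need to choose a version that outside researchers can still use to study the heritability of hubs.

Choose the version by long-edge recovery and degree rank correlation with the original. Calculate recovery as retained edges divided by original edges, separately below 30 mm, between 30 and 90 mm, and above 90 mm.

Minimizing max(KS), the maximum distance between cumulative distributions of degree, clustering, betweenness and length, could select the wrong copy. It reacts most to short-edge swaps, so it can favor versions that scramble long edges and displace more hubs. Evidence on magnitudes is limited, so first compare short-only and long-only swaps in the registry's networks.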